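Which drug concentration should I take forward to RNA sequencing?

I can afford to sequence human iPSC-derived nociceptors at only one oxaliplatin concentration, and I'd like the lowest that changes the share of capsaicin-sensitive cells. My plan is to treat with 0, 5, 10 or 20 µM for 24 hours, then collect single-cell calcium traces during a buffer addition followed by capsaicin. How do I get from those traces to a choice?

Make sure your definition of a responder doesn't shift with dose. A day at 20 µM leaves some of these neurons responding to plain buffer, at least in the line and pipetting setup where this is known. Their signals raise the customary cutoff of buffer mean plus three standard deviations. Any capsaicin responses beneath it drop out, so you could end up sequencing a dose chosen by a scoring artifact.

Since you haven't imaged yet, you can include 3 µM tetrodotoxin during all recordings. It removes the buffer responses and leaves TRPV1 responses intact.

Otherwise, decide on one maximum cutoff beforehand, between the buffer noise at 0 µM and obvious capsaicin signals. Keep imaging settings fixed and score each well at its customary cutoff or that maximum, whichever is less. Wells with a wide spread from technical noise should keep the higher value. List the percentage of cells passing the maximum on buffer alone at each dose.

This works as a counting rule, though the number of real responders it rescues is an open question. Sequence the lowest dose whose effect survives several choices of maximum and removal of buffer responders.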